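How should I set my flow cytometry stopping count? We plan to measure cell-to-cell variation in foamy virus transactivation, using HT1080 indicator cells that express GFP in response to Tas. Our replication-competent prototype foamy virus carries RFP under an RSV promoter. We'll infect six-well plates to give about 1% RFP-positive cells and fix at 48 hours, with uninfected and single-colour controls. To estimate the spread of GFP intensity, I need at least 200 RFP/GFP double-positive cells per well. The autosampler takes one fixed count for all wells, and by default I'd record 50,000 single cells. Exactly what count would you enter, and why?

At 1% RFP-positive, 50,000 single cells give us about 500 red cells. That comfortably supplies 200 double positives if most red cells are also green, but we need about 40% to be green just to break even. Counting noise is only around 22 cells in 500, and our controls handle background and spillover, so that fraction is the main issue.

We might expect it to be near 100%, because the virus encodes Tas and the cells report Tas. However, RFP comes from the RSV promoter, which does not need Tas. GFP requires the viral internal promoter to fire, Tas to build up through positive feedback, and the reporter to respond. A provirus that has not started that loop, or has a defective tas gene, can make a cell red without making it green. Forty-eight hours should allow many first-round infections to activate, but it does not ensure that they all do, and secondary infections will be younger.

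We can also lose the cells that activate most strongly. Tas drives Env expression, and foamy virus fuses cells into syncytia that break up or fall outside the singlet gate. The red singlets we record may therefore be enriched for quiet infections. If only a quarter were green, our default would yield 125 double positives. That quarter is a planning guess, but nothing in the design guarantees 40%.

With 200,000 singlets, we expect 2,000 red cells and 500 double positives in that case, or 250 if a well also reaches only half the intended infection rate. A near-confluent well holds roughly a million cells, and at 1,000 events per second we need just over three minutes per sample. Counting more will not recover syncytia, so our spread will describe unfused cells.

The default carries a credible risk of falling short, and the margin is cheap. We would enter 200,000 events in the single-cell gate, with the uptake volume set high enough to reach it.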